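Why would a soluble protein with a histidine tag ignore a nickel column designed to catch it? When it is fused to a positively charged peptide, the tag is possibly tucked away. A long incubation with the mild detergent sarkosyl can improve capture.

I met something similar in reading about fixed brain. Staining for the reporter GFP can light up neurons and nearly miss astrocytes that also express it, probably because fixation masks binding sites. Heating brings the astrocytes into view. Each time, a pretreatment reveals material that was there all along.

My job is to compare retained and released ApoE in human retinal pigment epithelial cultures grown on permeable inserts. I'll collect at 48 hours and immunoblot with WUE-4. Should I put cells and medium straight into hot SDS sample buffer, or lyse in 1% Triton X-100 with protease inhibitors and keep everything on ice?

Either way, one probe must judge two populations of molecules, and the less accessible population will be undercounted. Released ApoE could be my overlooked astrocyte, with sialic acid as the possible mask, making these cells seem poor secretors. But the remedies don't transfer, because ordinary heating in detergent leaves the sugar attached.

WUE-4 responds weakly to sialylated ApoE even after SDS-PAGE. Liver cells can export the more sialylated form, and I can only suspect that retinal cells do too. I'll choose Triton, because SDS can inactivate the neuraminidase I need to find out. Half of each lysate and medium gets enzyme and half gets buffer, for an hour at 37°C, before sample buffer. I'll blot them side by side, confirm that longer digestion adds nothing, and compare amounts using the digested halves.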